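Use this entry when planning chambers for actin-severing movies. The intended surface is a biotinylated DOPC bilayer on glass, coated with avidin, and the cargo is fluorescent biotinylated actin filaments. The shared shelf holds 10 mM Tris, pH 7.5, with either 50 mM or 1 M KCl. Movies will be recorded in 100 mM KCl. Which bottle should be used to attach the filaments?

Load avidin chambers in 50 mM KCl.

1. Add dilute filaments for ten minutes. These bilayers fill densely at 50 mM but stay nearly bare at 1 M, which suits native streptavidin. Neutravidin takes either.
2. Load at 100 mM too, since intermediate salt is uncertain. Pair both conditions with biotin-blocked chambers to expose nonspecific attachment.
3. Rinse in the respective loading buffers and count. Adopt 100 mM if only its unblocked chamber fills.
4. Otherwise, exchange the 50 mM chamber and recount, because attachment stays salt-sensitive. Film if filaments remain and its control is bare; if not, try neutravidin.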